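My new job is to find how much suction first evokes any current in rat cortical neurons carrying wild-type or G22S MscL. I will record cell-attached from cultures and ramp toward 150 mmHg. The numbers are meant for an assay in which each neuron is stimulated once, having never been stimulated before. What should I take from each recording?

I would worry about first ramps if I were ranking channel sensitivity. Small, bursty partial currents start at nearly the same suction in both variants, and only the large full responses show G22S opening about 50 mmHg lower. Informal observation suggests those often arrive in later cycles.

But this assay needs the onset of any current in an untouched neuron. A partial response counts, and later sweeps would describe a cell that has already been stretched. I will take each neuron's first-ramp threshold, report nonresponders, and compare the groups as usual.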